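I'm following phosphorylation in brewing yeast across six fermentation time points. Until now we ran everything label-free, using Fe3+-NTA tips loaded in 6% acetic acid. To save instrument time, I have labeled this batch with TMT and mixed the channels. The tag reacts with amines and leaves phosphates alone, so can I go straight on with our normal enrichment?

Change your loading buffer first. Even with their phosphates intact, TMT peptides can end up in the flow-through at 6% acid, and moving to TiO2 is no sure escape. Make 250 µL of glacial acetic acid up to 50 mL with water, giving 0.5% at about pH 3. Use that to condition the tip and dissolve your desalted mix.

This advice rests on human cell material, so check your own yield. Spike TMT-labeled phosphopeptide standards into one aliquot before enrichment and another after, then divide the first signal by the second. Time-point ratios won't reveal losses.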